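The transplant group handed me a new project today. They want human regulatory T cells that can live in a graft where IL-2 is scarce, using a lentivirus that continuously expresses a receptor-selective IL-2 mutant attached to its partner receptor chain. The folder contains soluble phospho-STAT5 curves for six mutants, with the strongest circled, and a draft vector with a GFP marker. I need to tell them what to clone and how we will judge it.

A soluble EC50 tells me how much added ligand triggers a response, but not how long a receptor carrying that ligand will remain able to signal. Once attached, the circled mutant could leave cells essentially starved while a feeble one keeps them growing. Perhaps tight binders engage just after synthesis and send the receptor for degradation, although that is untested.

So my main decision is to clone across the affinity range, keeping the selective mutants that look useless in solution. I will tentatively bet on a weak one. The support for that is slim and comes from mouse cells, so only our own human screen can tell me where the best affinity lies.

Linkers can change the order too. I will model the gap between termini and give every mutant several that reach, both glycine-serine and CD25-derived. Around 41 Å would call for 15–26 residues.

Then I take away IL-2, keeping starved and fed wells alongside. I will stain phospho-STAT5 as expression first appears, checking at 15–18 hours after transduction, and repeat around day three. GFP-negative cells in those wells will show whether neighbors are being stimulated.

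The number I will choose on is the GFP-positive fraction on withdrawal day five divided by the fraction on day one. I want Bcl-2 and dye dilution to agree, because a construct can signal once and still fail to sustain anything.

If something flops, I should find out why before tightening its binding. A peak that fades as Socs2 and Cish rise points to feedback. A flat start with those genes quiet, despite transgene RNA, points upstream, and I would compare surface with total fusion protein. Bright GFP does not prove the receptor is there.

Finally, I will confirm responses to native IL-2, IL-7 and IL-15, and plan lineage-restricted expression so that we do not also support autoreactive conventional cells.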